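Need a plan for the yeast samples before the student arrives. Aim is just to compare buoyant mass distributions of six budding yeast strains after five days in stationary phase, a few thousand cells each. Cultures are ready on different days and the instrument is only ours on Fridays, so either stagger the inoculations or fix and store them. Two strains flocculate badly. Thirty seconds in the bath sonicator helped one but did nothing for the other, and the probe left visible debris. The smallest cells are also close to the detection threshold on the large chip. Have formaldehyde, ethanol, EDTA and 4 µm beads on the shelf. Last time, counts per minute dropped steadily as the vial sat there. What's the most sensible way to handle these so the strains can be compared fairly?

I'd stagger the inoculations and measure live cells, with all six strains on the same Friday, since fixation can shift buoyant mass differently between strains.

1. Time each culture to reach its fifth day of stationary phase on Friday, using the same medium batch, starting OD and aeration. Run three independent sets on separate Fridays.

2. Just before its run, wash each strain twice in filtered PBS with 20 mM EDTA, then measure in that buffer. Flocculation usually depends on calcium, so this should help where sonication didn't.

3. Give every strain 30 seconds in the bath, skip the probe, and count singlets under the microscope. Try the stubborn strain beforehand, going to 50 mM for all strains if necessary. Clumps that persist are probably unseparated mothers and daughters, so report that strain's clump fraction and flag its distribution.

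4. Start near a million cells per mL and dilute if peaks overlap. The falling count is most likely settling, which loses heavy cells first, so resuspend every five minutes and compare early and late medians. If mixing doesn't restore the count, backflush.

5. Use a smaller chip if you have one that passes the largest cells. Otherwise, slow the flow and average longer to reduce noise. Set one threshold from a buffer blank, and report any distribution it cuts off as truncated.

6. Run the beads before and after in the same buffer. If polystyrene, they weigh about 1.5 pg in it, so they also test detection at the light end.

7. Randomise strain order, collect 3,000 cells each, and repeat the first strain last. Treat cultures as the replicates, and check viability with methylene blue.

If the timing proves unworkable, fix all strains at the same age in 3.7% formaldehyde for 30 minutes, wash, and refrigerate in PBS for up to a week. Compare live and fixed aliquots first. Avoid ethanol, which extracts cell material.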